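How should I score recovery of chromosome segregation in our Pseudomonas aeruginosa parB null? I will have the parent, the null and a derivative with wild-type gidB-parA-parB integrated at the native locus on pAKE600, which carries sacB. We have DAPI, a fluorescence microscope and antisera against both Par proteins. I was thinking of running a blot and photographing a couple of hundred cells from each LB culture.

A blot and a few fields could make you declare rescue in a strain that still missegregates. Expect only about 2% anucleate cells in the null during exponential growth in rich medium. Finding none among N cells gives a 95% upper bound of about 3/N, so a clean sample of 200 still allows 1.5%.

The blot cannot fill that gap. An integrant can have normal-looking Par levels yet remain defective in segregation and motility. This rests on one unquantified observation, so partial rescue is possible and yours needs counting.

Prepare a fully restored strain too, by selecting the second crossover on sucrose and verifying the wild-type locus by PCR and sequencing. Harvest all four strains in exponential phase in the same LB. Count at least 1,000 null cells and about 5,000 revertant cells, and sample parent and integrant as deeply as the revertant. Assess swimming and swarming separately.

If the integrant falls short but the revertant matches the parent, report incomplete complementation and assign the defect to the par locus.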